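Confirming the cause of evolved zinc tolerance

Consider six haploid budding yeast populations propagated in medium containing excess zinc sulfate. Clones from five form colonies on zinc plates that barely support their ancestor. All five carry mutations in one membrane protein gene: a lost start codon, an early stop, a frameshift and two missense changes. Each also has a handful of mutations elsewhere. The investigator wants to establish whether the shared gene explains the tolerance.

A quick knockout test could wrongly clear this gene. Start losses, stops and frameshifts suggest complete loss of function without proving it, and a deletion can be more sensitive than the ancestor to the very stress that such alleles protect against. The test must therefore use the mutations that were actually selected.

1. Choose several alleles, including a missense change and an apparent null such as the start loss.
2. Make each exact nucleotide change at the native locus in the unevolved ancestor, leaving all other coding and regulatory sequence intact. If a marker is needed, give the wild-type control the same insertion. When resources allow only one set of strains, make this set.
3. Spot tenfold dilutions of the ancestor, each reconstruction and its evolved clone together, on the zinc medium used for selection and on medium without excess zinc. Add a deletion if available. Another metal or a pathway reporter cannot substitute, because strains can agree on both and still respond oppositely to the selecting stress.
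4. Call an allele sufficient when its reconstruction matches the evolved clone. Call it equivalent to a deletion only when those two also match on zinc. A sensitive deletion does not exclude the gene.
5. Backcross the evolved clone. Two tolerant spores per tetrad indicate one locus. Sequence separate pools of about twenty tolerant and twenty sensitive spore clones. A causal or tightly linked variant should approach 100% and 0% of reads respectively, while unlinked passengers remain near 50%. Score the heterozygous diploid too, although recessiveness does not prove complete loss.
6. If a reconstruction falls short, use the cross to find the other contributing mutations.

Evidence for reversals is narrow, and their frequency and mechanism are unsettled. Deletions often do mimic disruptive alleles, and remain suitable once equivalence is shown or when complete loss is itself the question.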